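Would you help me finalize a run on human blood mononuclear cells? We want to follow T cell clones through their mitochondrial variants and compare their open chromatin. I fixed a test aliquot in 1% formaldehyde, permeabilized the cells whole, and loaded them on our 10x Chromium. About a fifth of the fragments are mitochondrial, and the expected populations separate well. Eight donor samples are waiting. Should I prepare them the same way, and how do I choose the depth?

Yes, keep your preparation. Formaldehyde becomes a concern when this assay is moved to the DNBelab C4, where mitochondrial recovery is poor, possibly because crosslinks interfere with PCR after encapsulation. Cold methanol is the remedy on that instrument. You are loading a Chromium, the platform for which the formaldehyde protocol was developed, and the C4 behavior gives you no reason to change.

1. Fix washed cells in 1% formaldehyde in PBS for 10 minutes at room temperature.
2. Quench with glycine at a final concentration of 0.125 M. Wash twice in cold PBS, spinning at 400 × g for 5 minutes at 4°C.
3. Permeabilize on ice in 10 mM Tris-HCl pH 7.4, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40. Keep the timing that worked for your aliquot, usually about 3 minutes for these cells, and add no Tween-20 or digitonin.
4. Wash in the same buffer minus detergent, resuspend in diluted 10x nuclei buffer, and count. Follow the kit for transposition and loading.
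5. Align to a reference in which nuclear copies of mtDNA are masked, so that true mitochondrial reads are not discarded as ambiguous.

Your test library supplies the numbers for depth. The mapped pairs needed per cell equal target depth × 16,569 / (mtDNA fraction × usable bases per pair × nonduplicate fraction). For illustration, 20× coverage with a fraction of 0.2, 100 usable bases and a nonduplicate fraction of 0.5 calls for about 33,000 pairs. Substitute your own values, and verify that the budget also delivers several thousand unique nuclear fragments per cell.

Handle all eight donors identically, and inspect coverage within the T cells themselves, since mitochondrial yield differs among cell types. Define clones from well-supported variants, and confirm any very rare call with a sensitive independent assay.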